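When heart-derived cells stop dividing in antimycin A, it is tempting to blame blocked respiration, since that is what the drug is sold for. But one lot can halt growth while others barely slow it, and nobody knows why.

Likewise, a sugar chain that breaks down once a fucose-removing enzyme joins a digest may contain no fucose. Probably a contaminating enzyme has clipped off a different, protective sugar. Both mistakes assume that a product does only what its name promises.

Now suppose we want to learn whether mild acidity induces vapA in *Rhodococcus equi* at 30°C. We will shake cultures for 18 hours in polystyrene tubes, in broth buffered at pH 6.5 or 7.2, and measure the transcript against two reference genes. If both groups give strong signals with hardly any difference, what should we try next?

Ask what purchased material both groups share, because an unadvertised activity in it could swamp the treatment. Our counterpart of the drug vial and the enzyme is the tube, supposedly just a container. Some plastic tubes raise vapA mRNA at 30°C around 70-fold over glass. With the control already induced, we might wrongly decide that acidity does nothing.

The enzyme user can seek a purer preparation, but we don't know what property to shop for. Several polymers have this effect, and lots of one product disagree. So repeat the experiment in glass, from the starters onward, with three independent cultures per condition. Include neutral glass cultures at 37°C, which should exceed their 30°C counterparts on the order of a hundredfold. Run several of the polystyrene tubes beside the neutral 30°C glass cultures, with equal fill and shaking, and reject that lot unless they agree.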